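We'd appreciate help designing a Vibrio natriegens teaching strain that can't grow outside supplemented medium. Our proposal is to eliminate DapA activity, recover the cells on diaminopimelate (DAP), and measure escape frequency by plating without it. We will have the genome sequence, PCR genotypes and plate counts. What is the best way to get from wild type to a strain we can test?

Establish whether DAP can sustain such a mutant, because your whole design depends on it. Earlier in the same pathway, deleting the last active asd or aspartate kinase gene gives no V. natriegens mutants despite added DAP. That unexplained result rests on slim evidence from a single background, and whether dapA behaves likewise is open.

Check the genome for additional dapA copies to find which deletion would remove the last activity. Prepare one recipient expressing dapA from a plasmid without the guide target or homology arms. Prepare another with empty vector, and feed it DAP, lysine, threonine and methionine. Run that deletion in both at once and verify the chromosomal locus by PCR. Select against any DAP-requiring donor, whose colonies could mimic your strain.

If neither recipient gives mutants, check editing and plasmid expression. Mutants from the complemented recipient alone would show that the edit is possible, but they still make DAP and won't provide your containment. Commit to this design only if the fed recipient gives confirmed, DAP-dependent mutants.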